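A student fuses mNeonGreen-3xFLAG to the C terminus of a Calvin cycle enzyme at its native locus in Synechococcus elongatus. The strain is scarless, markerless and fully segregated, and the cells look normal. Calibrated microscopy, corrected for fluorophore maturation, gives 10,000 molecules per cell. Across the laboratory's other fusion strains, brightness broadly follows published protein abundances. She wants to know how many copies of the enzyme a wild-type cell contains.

**What should she report?**

She should estimate about 20,000 copies. This tag tends to roughly halve protein abundance in this organism, even for core enzymes. Wild-type copies equal tagged copies divided by r, the tagged-to-wild-type ratio, giving 10,000/0.5.

**Why doesn't agreement with published abundances justify 10,000?**

Halving every protein leaves the correlation unchanged, so a shared loss goes unseen.

**How certain is the doubling?**

The evidence is thin, and her enzyme might lose nothing. She can measure r by comparing native peptides in matched tagged and wild-type lysates by mass spectrometry.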